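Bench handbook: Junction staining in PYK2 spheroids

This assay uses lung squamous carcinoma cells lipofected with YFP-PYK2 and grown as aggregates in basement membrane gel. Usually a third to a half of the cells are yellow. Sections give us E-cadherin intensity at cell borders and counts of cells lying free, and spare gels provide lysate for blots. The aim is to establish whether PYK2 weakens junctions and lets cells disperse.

1. **Prepare YFP-only aggregates in their own wells with every run.** Match their diameter and percentage of yellow cells to the PYK2 aggregates. Everything else depends on this baseline. YFP-negative cells inside a PYK2 aggregate are exposed to their expressing neighbors and may change more than those neighbors do. Using them as controls can make a junction-weakening protein look like a stabilizer.

2. **Keep microscope settings constant.** Do not scale intensities to nearby negative cells, because their fading would masquerade as a gain in yellow cells.

3. **Log YFP status and location for every cell.** Use interior, edge and detached, since E-cadherin can persist inside an aggregate while disappearing at its border.

4. **Find the detached fraction three times per condition.** Divide free cells by counted cells for everything together, for positives and for negatives, so that no responding group is overlooked.

5. **Take PYK2 minus YFP-only for each fraction.** The results are, respectively, the total effect, the effect in expressers within their surroundings, and the effect on neighbors. Ratios fail when controls release no cells.

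6. **Make the same comparisons for border E-cadherin at each location.** Include vimentin and N-cadherin, which can expose an incomplete mesenchymal transition.

7. **Treat blots and spread area as supporting data.** Bulk values can conceal local changes. Add circularity, 4π × area/perimeter², which drops as strands grow out.

8. **Summarize by independent lipofection.** Aggregates from one run are not independent, so use pilot variation between runs to plan replication. Lead the report with the total effect.

9. **Verify any response in negatives.** They could be faint or former expressers, and the case for true neighbor effects rests mainly on descriptive imaging. Combine tracer-labeled, never-transfected cells with PYK2 or YFP-only cells and score the tracer population. Without this test, the neighbor interpretation stays provisional.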